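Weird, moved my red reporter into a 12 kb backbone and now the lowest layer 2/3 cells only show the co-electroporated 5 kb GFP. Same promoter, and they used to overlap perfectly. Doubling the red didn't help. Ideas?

My bet is plasmid size. The tissue probably acts like a gel, so the 5 kb GFP travels farther and reaches older cells already leaving the ventricle, which settle lowest. The 12 kb red mostly reaches cells at the ventricular surface, whose later-born daughters settle on top. Extra DNA doesn't make it travel faster.

- Stain for the red protein first, with an antibody that doesn't recognize GFP, to exclude weak expression.
- To restore overlap, trim the red plasmid to about 5 kb or put both reporters on one plasmid. Enlarging GFP to 12 kb tests the size idea, though both should then miss the deep cells.
- Run both preps uncut on a gel, since lost supercoiling may also slow the red.
- If you need those cells red, electroporate about half a day earlier.

Meanwhile, don't use the green-only cells as controls, since they're probably an older population.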